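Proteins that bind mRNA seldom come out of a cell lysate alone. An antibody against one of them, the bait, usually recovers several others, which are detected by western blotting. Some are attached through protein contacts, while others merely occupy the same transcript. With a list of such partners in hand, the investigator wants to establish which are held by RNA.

Adding RNase to ordinary lysis buffer settles the question only for partners that are released. Some messenger ribonucleoprotein particles resist even 100 µg/mL RNase A at 150 mM NaCl, apparently because tight packing hides their RNA. High salt can make this RNA accessible, so resistance should be interpreted only after varying the salt in the digestion itself.

1. Prepare and pre-clear a lysate in 20 mM Tris pH 7.4, 150 mM NaCl and 1% Triton X-100 with protease inhibitors.
2. Dispense six 900 µL portions. Add 3, 63 or 93 µL of 5 M NaCl to two tubes each, giving 150, 450 and 600 mM in a final 1 mL.
3. Supply one tube per pair with RNase A at 100 µg/mL, and its control with buffer.
4. Incubate them together. Thirty minutes at 25 °C is an unvalidated starting point, so adjust it by measuring the remaining RNA.
5. Immunoprecipitate, wash uniformly, and blot for bait and partners.
6. For each pair, calculate retention = (partner/bait with RNase) ÷ (partner/bait without RNase). Perform about four independent experiments.

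Give most weight to the highest salt at which the control keeps the partner. Release only at high salt indicates a protected RNA bridge, whereas release everywhere indicates an accessible one. Loss from the control says nothing about RNA and calls for an intermediate concentration. Persistence throughout suggests a protein-mediated, though not necessarily direct, association, especially if another partner is released in that tube. Retest persistent poly(A)-binding protein with RNase I, since RNase A cuts poly(A) poorly.

For confirmation, run the digests on sucrose gradients, where freed bait should shift to lighter fractions. Very low salt, around 25 mM, can produce heavy artifacts, detectable by blotting for RNase A. Resistance to 30 mM EDTA or 1 mm puromycin argues against translating ribosomes holding the particle together.

The supporting evidence is narrow and compaction is inferred, so determine the effective salt concentration for each bait.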